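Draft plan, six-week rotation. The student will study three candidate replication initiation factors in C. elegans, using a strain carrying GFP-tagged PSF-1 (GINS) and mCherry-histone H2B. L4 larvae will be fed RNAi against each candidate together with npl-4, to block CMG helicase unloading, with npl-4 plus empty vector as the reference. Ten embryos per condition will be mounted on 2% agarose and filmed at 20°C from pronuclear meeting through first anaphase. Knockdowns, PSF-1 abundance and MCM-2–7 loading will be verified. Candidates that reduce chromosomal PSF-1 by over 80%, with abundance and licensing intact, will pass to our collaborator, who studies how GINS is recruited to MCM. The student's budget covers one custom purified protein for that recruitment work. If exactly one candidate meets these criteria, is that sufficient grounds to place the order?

I first need to know whether an 80% loss could be spurious. Mixing RNAi cultures dilutes the npl-4 trigger, and restored unloading would remove PSF-1 just as failed initiation would. But the reference is diluted equally and knockdowns are verified, so I can let that go. Depleting NPL-4 also disturbs turnover of other CDC-48 substrates, including licensing factors, but MCM loading and PSF-1 abundance are checked. The tags, agarose and illumination are shared with the reference, and ten embryos should resolve so large a drop. I would believe the hit.

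What would it be a hit for, though? Besides making PSF-1 visible, npl-4 RNAi determines which PSF-1 I see. By pronuclear meeting the first S phase is essentially over, so the chromosomal signal comes from complete CMG helicases that assembled earlier and were then trapped. Anything needed to build or preserve that complex could score.

Do the criteria narrow this to GINS recruitment? Intact licensing only places the defect after MCM loading. GINS needs CDC-45 to remain stably bound, so losing a factor that delivers CDC-45, or one that supports the upstream kinase signals, could pass every test. Those are ordinary jobs for an initiation factor, and being the only hit among three doesn't distinguish them. The risk is spending the sole purchase on a protein that acts at a different step from the one our collaborator studies.

Looking at CDC-45 on the same mitotic chromosomes wouldn't help, since both partners would be missing whichever failed to arrive. I need to look during assembly. If CDC-45 arrives and GINS doesn't, that favors the GINS step, whereas losing both would leave the assignment open.

So I am confident that these criteria alone are insufficient. I would hold the order and film tagged CDC-45 and PSF-1 at S phase entry, depleting the hit without npl-4 RNAi alongside an empty vector control. I would order if CDC-45 still reaches chromatin while PSF-1 does not.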